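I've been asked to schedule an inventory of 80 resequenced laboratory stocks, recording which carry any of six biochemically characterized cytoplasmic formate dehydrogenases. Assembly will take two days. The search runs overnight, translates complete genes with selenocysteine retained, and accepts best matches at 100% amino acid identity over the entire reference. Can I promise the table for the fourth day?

The schedule depends on whether search labels can go straight into a count. They can mislead whenever an accepted match has room to differ at an essential residue, because one substitution scarcely moves the score. At 30% identity and 70% coverage, complex I Nqo3/NuoG passes as formate dehydrogenase even with its own references present, and I would need time to verify the metal-ligating cysteine or selenocysteine in every hit.

This search leaves no such room. A sequence identical to a characterized enzyme from end to end necessarily has its ligand, and those six proteins are all I'm asked about. I'll count the matches directly and promise the table for day four.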